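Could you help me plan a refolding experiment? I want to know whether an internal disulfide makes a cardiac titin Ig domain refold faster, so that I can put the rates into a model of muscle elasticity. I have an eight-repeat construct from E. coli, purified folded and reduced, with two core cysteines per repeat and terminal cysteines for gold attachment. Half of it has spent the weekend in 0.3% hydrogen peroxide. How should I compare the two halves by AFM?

Remake the oxidized sample first. Core cysteines can stay mostly reduced through days of peroxide, so you could be comparing two reduced samples.

Incubate protein free of reductants and chelators overnight with 1 mM CuCl₂ and 0.3% peroxide, trying both 4 °C and room temperature. Add 20 mM TCEP for 30–60 minutes on ice to free the attachment thiols while sparing buried bonds, then run size exclusion. These conditions rest on few constructs, so check intact mass and confirm that most unfolding steps have shortened. Then compare refolding using identical force pulses.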